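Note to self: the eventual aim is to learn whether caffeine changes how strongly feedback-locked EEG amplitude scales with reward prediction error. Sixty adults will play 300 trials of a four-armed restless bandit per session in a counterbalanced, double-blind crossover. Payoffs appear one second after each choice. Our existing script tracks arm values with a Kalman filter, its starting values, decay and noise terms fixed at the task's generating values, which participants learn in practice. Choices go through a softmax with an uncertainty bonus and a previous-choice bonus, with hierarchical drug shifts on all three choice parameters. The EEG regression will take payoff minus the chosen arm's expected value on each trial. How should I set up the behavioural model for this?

Your regressor is payoff minus expected value, so the behavioural model's main job is to supply believable expectations. With the Kalman filter fixed, those depend only on the choices and payoffs each person experienced. The straightforward course is to keep the script, which suits drifting payoffs and already lets caffeine alter choice noise, exploration and repetition.

If that produced a misleading drug effect on the EEG slope, the likeliest reason would be that caffeine changed how quickly people update. The fixed filter would then approximate expectations better in one session, and a less accurate regressor could look like weaker neural scaling. The choice parameters could absorb some of that behavioural change without correcting the prediction errors.

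How much would that matter here? Participants have practised the task's dynamics, which makes the generating values a reasonable approximation. Prediction errors from moderately different learning rates also tend to be highly correlated, because they share the same payoff and much of the same history. It would probably take a sizeable learning shift to distort the slope much, and nothing you describe points to one. Freeing all the filter terms would introduce trade-offs with the softmax and uncertainty bonus, potentially making the regressor less stable.

Caffeine could also change which arms get sampled, but the filter follows the actual choices, so that is already reflected in the errors. Counterbalancing protects against simple practice effects. The one-second delay leaves some response and anticipatory activity around feedback, but that is no reason to change the learning model.

Keep the existing model, fitting both sessions together with participant-level parameters and hierarchical drug shifts on the three choice terms. Take each expectation before the payoff updates it, leave both bonuses out of that value, and keep errors in the same payoff units across sessions. As one check, simulate from the fit and see whether it reproduces how recent payoffs influence staying and switching under both caffeine and placebo. I am fairly confident this setup will serve your question.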